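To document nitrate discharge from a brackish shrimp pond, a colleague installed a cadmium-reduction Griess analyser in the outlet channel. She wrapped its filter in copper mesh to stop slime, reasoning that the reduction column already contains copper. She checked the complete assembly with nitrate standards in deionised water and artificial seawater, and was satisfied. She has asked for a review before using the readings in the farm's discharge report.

The mesh sits upstream of the chemistry, and it has never been checked in pond water. Brackish water rich in organic matter may supply both thiols and chloride, which appear to keep dissolved copper as Cu(I). This probably destroys the diazonium intermediate needed for colour. Her standards contained no thiols, so they could pass while the discharge is understated by half or more. The column is a different case, because its copper should remain metallic as the cadmium corrodes.

The loss in this pond is unknown. She should collect fresh effluent across its salinity range and measure replicates through meshed and all-plastic inlets, keeping the usual pause between samples. The percentage error is 100 × (meshed/plastic − 1), which she should compare with the replicate spread. Nitrate in artificial seawater with 8 mg/L glutathione provides a useful additional challenge.

I recommend removing the mesh, changing polymer filters regularly, and confirming readings with simultaneous bottles collected away from the inlet. The existing figures should stay out of the report until checked.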